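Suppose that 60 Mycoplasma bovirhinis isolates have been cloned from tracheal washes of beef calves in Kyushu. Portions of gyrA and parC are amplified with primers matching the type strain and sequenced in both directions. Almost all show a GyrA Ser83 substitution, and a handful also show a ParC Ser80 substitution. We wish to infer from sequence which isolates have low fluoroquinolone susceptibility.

Begin with what the cell contains. It may carry parC, the divergent homolog parC′, or, most commonly in Japan, both. Let G mean a GyrA Ser83 substitution, C a ParC Ser80 substitution, and P the equivalent in ParC′, all in E. coli numbering. The genotype associated with low susceptibility is

L = G AND (C OR P).

Now consider what PCR copies. Type-strain primers amplify parC and miss parC′, so the data evaluate only G AND C. The isolates lost are therefore

G AND P AND NOT C.

This class can hold about half of all L isolates. Most of its members still have ordinary parC, so they yield clean wild-type traces. Nor can G identify them, because it is true almost everywhere.

It follows that P needs its own measurement. Design parC′ primers from field genomes, ending on flanking differences between the homologs, sequence all three targets separately in every isolate, and evaluate L. At least one homolog must amplify. Since the P term rests on association alone, test it by measuring minimum inhibitory concentrations in the recovered class and in isolates predicted susceptible.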